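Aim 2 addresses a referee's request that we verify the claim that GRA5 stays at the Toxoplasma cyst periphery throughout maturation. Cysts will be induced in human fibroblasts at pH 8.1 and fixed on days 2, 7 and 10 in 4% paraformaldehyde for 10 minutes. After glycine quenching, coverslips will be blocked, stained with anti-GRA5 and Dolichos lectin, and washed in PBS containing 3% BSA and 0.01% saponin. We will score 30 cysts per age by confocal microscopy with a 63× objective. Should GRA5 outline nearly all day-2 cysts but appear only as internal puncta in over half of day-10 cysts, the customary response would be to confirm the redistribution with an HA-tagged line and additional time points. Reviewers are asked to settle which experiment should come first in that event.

Reading this result as redistribution assumes that peripheral GRA5 is equally detectable at both ages. Yet a day-10 cyst has a denser wall and has spent eight more days in alkaline medium, inside a host cell that may be deteriorating. Identical processing does not guarantee identical preservation.

Simple failure of antibody penetration fits poorly, because it should spare the rim and lose the interior, the reverse of the proposed pattern. A failed antibody batch would not outline day-2 cysts. Optical losses are also unlikely to erase an entire rim while leaving deeper puncta visible, especially if Dolichos still outlines the cyst. Sampling noise would hardly turn nearly all of 30 cysts into fewer than half.

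Selective loss of the peripheral signal is harder to dismiss. GRA5 is a small transmembrane protein associated with the membrane bounding the cyst. Ten minutes of paraformaldehyde stabilises membranes only weakly, and saponin is present through blocking, staining and washing. If that membrane becomes more fragile with age, its GRA5 could be lost while the protected pool in dense granules remains, producing internal puncta without any movement of protein. Dolichos would not reveal this, because it binds the glycosylated wall beneath the membrane. Masking of the epitope as the wall matures could give a similar picture. Both are risks rather than established explanations, and true redistribution remains possible.

An HA-tagged line would change the epitope but undergo the same fixation and detergent exposure, so it could reproduce an extraction artefact and appear to confirm it. Additional time points would chart either process equally well.

The first experiment should therefore be a fixation and permeabilisation comparison on sister coverslips at days 2 and 10. It should cross the existing fixation with a longer one containing a little glutaraldehyde, and continuous saponin with a single brief exposure, scoring rims blind. The day-2 cysts will show whether each condition preserves the epitope, and a host cytoplasmic stain should be included to identify cysts whose host cells have broken down. Recovery of day-10 rims would support the original claim, whereas persistent absence in intact cells would justify the tagged line. Confidence in this order is fairly high, although the outcome is open.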